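The Xbp1 splicing assay is meant to report how much a treatment stresses cells. In MC3T3-E1 bone precursors, however, replating alone switches splicing on for hours, possibly through membrane tension as the cells spread. Same-day controls are already stressed, so treatment effects may be hidden. Seeding a day ahead lets the response fade.

The general point is that cells react to being prepared, and the reaction enters the measurement.

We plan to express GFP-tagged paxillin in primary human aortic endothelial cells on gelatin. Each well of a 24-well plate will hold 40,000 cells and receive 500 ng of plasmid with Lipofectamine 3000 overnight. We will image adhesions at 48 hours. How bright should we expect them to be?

Here too, a preparatory step is something cells can detect, and cells defending themselves tend to do less productive work.

| Part | Bone precursors | Endothelial cells |
|---|---|---|
| Handling | Replating | Loading with DNA |
| Reaction | Xbp1 splicing | Probably cGAS–STING signalling through TBK1 and IKKε |
| Error | High baseline | Low expression |

Expect faint adhesions, which could be mistaken for a faulty construct. Overnight complexes may also kill cells.

The remedies differ, because the plasmid must stay inside and waiting cannot separate it from the experiment. Expression appears limited by DNA sensing as well as delivery, and inhibiting the two kinases raises protein about four- to fivefold, even in complete medium.

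- Use 100 ng DNA per well, or 2.5 µg per million cells.
- Add MRT67307 to 5 µM just before the complexes.
- Rinse at 4 hours and replenish the inhibitor.
- Wash it out at 24 hours, and image at 48.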